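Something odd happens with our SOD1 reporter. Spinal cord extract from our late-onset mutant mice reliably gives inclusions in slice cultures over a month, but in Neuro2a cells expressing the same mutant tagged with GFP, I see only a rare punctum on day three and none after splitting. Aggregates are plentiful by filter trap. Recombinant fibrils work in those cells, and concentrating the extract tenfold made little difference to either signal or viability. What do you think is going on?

My best bet is that the tissue seeds propagate too slowly to keep up with Neuro2a division, which could happen even with a matching reporter sequence. Slices give them a month without dilution, whereas recombinant fibrils may be a faster-growing conformation. The flat dose response argues against simple seed shortage, and filter trap measures aggregate mass rather than activity.

Slow the cells with 1 to 2% serum and 10 to 20 micromolar retinoic acid after seeding, then follow them unsplit for 10 to 14 days alongside dividing cultures, with control cord and fibrils in both. Accumulating puncta would support this explanation.

If nothing appears, spike fibrils into the extract to test for blocked delivery, and try sonicated, washed aggregates with lipofection. Then try untagged SOD1, since GFP may hinder this conformation. You could also keep your mutation and add a second that speeds aggregation. That is speculative for SOD1, so check the new reporter's background with control cord. Failing that, use primary neurons or keep the slices.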